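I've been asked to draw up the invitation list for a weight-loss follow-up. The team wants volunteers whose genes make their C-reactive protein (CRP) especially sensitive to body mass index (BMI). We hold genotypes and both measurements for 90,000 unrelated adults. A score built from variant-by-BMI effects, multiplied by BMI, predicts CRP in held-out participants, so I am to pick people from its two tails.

The list is only useful if that interaction runs the way we think. BMI is heritable, and inflammation might modify its genetics. BMI would then contain g×CRP, with g a genetic value. Our scan would collect g's variants, and the product would contain roughly g²×CRP. That predicts CRP automatically, even in fresh data with robust errors, and I would invite people for the wrong reason.

So I'll first run an additive BMI scan in discovery and confirm that its score, S_BMI, predicts held-out BMI. With our additive and interaction scores for CRP, all standardized, I'll fit this in the held-out set:

CRP ~ S_add + BMI + S_int + S_int×S_BMI + covariates.

Measured BMI stays as a main effect, while the product uses a score that doesn't carry g×CRP. Then I'll swap the traits, redo both scans and correct for two product tests.

If only BMI emerges as a modifier, and simulations on our genotypes show the reverse test had reasonable power, I'll draft the list, without promising that weight loss will lower CRP. If the signal vanishes, I'll report the selection rule as unresolved, because this test sacrifices power.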